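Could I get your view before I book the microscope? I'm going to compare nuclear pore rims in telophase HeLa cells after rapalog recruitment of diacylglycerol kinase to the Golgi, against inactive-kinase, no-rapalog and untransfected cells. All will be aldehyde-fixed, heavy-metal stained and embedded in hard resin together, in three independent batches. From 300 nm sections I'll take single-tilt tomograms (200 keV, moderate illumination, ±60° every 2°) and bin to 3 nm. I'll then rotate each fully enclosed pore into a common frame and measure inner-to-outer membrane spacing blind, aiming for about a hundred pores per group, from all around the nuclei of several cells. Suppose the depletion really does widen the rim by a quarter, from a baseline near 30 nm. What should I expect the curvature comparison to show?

The main thing I would weigh is beam-induced shrinkage. Resin sections can lose roughly 20 to 30% of their thickness while shrinking only a few percent in the plane. A pore whose axis points along the beam will therefore have its membrane spacing compressed, while one seen side-on will be nearly unaffected. Rotating them into a common frame does not undo that distortion.

To erase or mimic a 25% widening, though, one group would have to be mostly face-on and another mostly side-on, or their sections would have to shrink very differently. You are sampling all around the nuclei, embedding the groups together and imaging them the same way, so neither is likely. Shrinkage should scale each group's mean by about the same factor, adding scatter but preserving the ratio.

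The missing wedge from a single ±60° tilt also blurs membranes lying parallel to the section. This again applies to every group, and it favours measurement of side-on pores, whose spacing is least compressed. Your expected difference of 7.5 nm is only two and a half voxels, but membrane centres can be located finely enough for a comparison of means. With a rough pore-to-pore scatter of 5 to 6 nm, a hundred pores per group gives a standard error on the difference near 0.8 nm. Even if variation between cells doubles that, the effect remains clear.

I would book the microscope. You should see spacing rise from about 30 to about 37.5 nm in the active-kinase, rapalog-treated cells, with the three controls clustering together. Treating the rim as a semicircle, its radius rises from 15 to about 19 nm, so curvature falls by about 20%, from 0.067 to 0.053 per nm. Absolute spacings may read somewhat low, and curvatures correspondingly high, but the relative difference should hold.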